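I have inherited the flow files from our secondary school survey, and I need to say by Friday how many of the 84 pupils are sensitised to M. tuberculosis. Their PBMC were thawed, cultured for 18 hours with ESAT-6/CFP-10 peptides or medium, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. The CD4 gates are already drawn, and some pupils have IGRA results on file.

My first instinct is to subtract the medium well's CD154 frequency and count everyone left above zero. That could greatly inflate my total. Overnight CD154 background is high, and subtraction leaves both its noise and any non-specific activation caused by stimulation. I could end up counting half or more of the IGRA-negative pupils. CD154 may also barely move when someone converts, whereas the cytokines rise clearly.

So I will look at each marker's raw background, then gate CD4 cells making any of IFN-γ, TNF or IL-2. Positive and total counts from each pupil's two wells will go into MIMOSA, a Bayesian mixture model. A responder needs both a false discovery rate of at most 0.01 and a stimulated frequency at least three times background. I accept that this misses some weak responses.

Cells expressing only CD154 get their own column, marked as being of unconfirmed specificity. The evidence against that marker is thin and labs disagree, so I will check which readout separates our IGRA-positive pupils from the negative ones.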